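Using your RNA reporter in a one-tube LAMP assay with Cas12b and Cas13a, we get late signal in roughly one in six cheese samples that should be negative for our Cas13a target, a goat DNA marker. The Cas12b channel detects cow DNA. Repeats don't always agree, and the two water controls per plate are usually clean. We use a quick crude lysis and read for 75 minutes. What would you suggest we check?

I'd first suspect trace goat DNA or amplicon carryover, because late, inconsistent positives are typical of a few copies per reaction. Your waters don't exclude this: even if one in six of all wells were affected, both would be clean about 70% of the time.

Start with the existing curves. A flat trace with a late, steep rise suggests amplification, while a steady creep suggests background reporter cleavage. Then check these in order:

1. Look for contamination by running about 20 water controls and several blanks taken through lysis. Positive waters suggest carryover or primer artefacts, while positive lysis blanks alone point to preparation. Replace working aliquots, clean with 10% bleach, and never open finished tubes near setup. dUTP with heat-labile UDG helps prevent future carryover, once you've checked it works with your detection.
2. Test for real trace goat DNA by purifying fresh interior pieces of suspect cheeses and running goat-specific qPCR in triplicate. Shared dairy equipment or grating tools can leave enough to detect.
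3. Check for lysate RNases by incubating suspect lysates with reporter in buffer for 75 minutes. Ripened and mould cheeses are good candidates. If signal rises, dilute the lysate five- to tenfold or purify it. RNase inhibitors may help, but many fail at LAMP temperatures.
4. Run purified cow DNA at a high level, with and without Cas13a. Activated Cas12b cuts RNA reporters in some setups but not others, and waters can't reveal this because it stays inactive there. Signal that needs cow DNA but not Cas13a points to this. With AapCas12b, try a poly(U) reporter, which it tends to spare, with HheCas13a, first verifying that this enzyme gives a usable one-pot signal. Signal only with Cas13a suggests nonspecific amplification or cross-reaction, so move the goat guide to a more discriminating region clear of the primers.

You may also be reading longer than you need. Run goat cheese mixed into cow cheese at your required limit, say 1%, and set the cutoff just after those replicates reliably turn positive. Check that dilution, a new reporter or a shorter read still detects that standard, and send anything later for fresh extraction and qPCR.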